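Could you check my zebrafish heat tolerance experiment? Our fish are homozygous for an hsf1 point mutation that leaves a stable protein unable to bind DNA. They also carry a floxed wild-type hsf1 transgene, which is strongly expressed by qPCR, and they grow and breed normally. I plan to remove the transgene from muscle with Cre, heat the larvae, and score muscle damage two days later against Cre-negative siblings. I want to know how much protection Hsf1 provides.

Change the control to Cre-negative heterozygous siblings carrying the transgene, since they retain an endogenous wild-type allele. Your rescued homozygotes may be partial loss-of-function mutants. Their mutant protein can compete with the working protein, abundant mRNA may add little protein, and heat can demand far more activity than growth does. If both groups are injured, you will underestimate Hsf1's contribution.

1. Breed heterozygous and homozygous carriers, each with and without Cre.
2. Measure total Hsf1 protein in muscle as a fold change, R, over fish without the transgene. The wild-type share in homozygotes is roughly (R − 1)/R, so anything under a doubling falls below a heterozygote's nominal half. This assumes unchanged mutant protein and is only a warning sign.
3. Pilot the heat treatment in all four genotypes for both days, with frequent checks and humane endpoints. Follow hsp70 induction, muscle damage, and survival.
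4. Collect before the most sensitive group declines, or pilot milder heat.

Your transgene may rescue fully, but analyze rescued homozygotes separately unless they match heterozygotes on all three readouts.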